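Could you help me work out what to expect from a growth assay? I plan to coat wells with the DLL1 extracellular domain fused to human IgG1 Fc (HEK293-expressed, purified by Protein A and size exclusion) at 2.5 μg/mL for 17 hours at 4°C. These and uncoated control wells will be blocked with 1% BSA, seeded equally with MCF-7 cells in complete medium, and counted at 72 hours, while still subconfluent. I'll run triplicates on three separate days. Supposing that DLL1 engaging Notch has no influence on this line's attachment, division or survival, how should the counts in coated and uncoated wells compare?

A count at 72 hours reflects how many cells attached, how often they divided and how many survived. With Notch engagement assumed to affect none of these, a difference would have to come from something else that the coating brings to the well.

The obvious candidate is the immobilized Fc, which is absent from the control wells. Clustered IgG1 Fc can stimulate cells bearing Fcγ receptors, but these are chiefly leukocytes, and MCF-7 is an epithelial line not expected to express them at functional levels. The neonatal Fc receptor, even if present, binds poorly at the pH of culture medium. To produce a 20% difference over roughly two doublings, Fc would have to shift the growth rate by roughly 15%, and there is no credible route to that here.

The coating could also change attachment simply by occupying plastic. However, both surfaces are blocked with BSA at 4,000 times the coating concentration and then exposed to the same serum adhesion proteins, so any difference should be small. Soluble contaminants are similarly unlikely to matter after two purification steps and removal of the coating solution. Because the cultures remain subconfluent, a shared growth ceiling will not conceal a difference either.

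The counts should therefore be essentially equal, with a coated-to-uncoated ratio near 1 and no consistent direction across the three days. An Fc-only well could document specificity if a difference appeared, but it is not needed to make this prediction.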